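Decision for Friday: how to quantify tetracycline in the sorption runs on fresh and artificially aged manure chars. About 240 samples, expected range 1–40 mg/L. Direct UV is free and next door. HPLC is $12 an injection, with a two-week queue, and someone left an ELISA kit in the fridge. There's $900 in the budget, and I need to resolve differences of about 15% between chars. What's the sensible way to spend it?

Read all 240 by UV and spend the money checking it by HPLC. Manure chars leach UV-absorbing material, and aging changes how much, which could mimic a 15% difference.

Read near 357 nm at fixed pH, subtracting a matched blank for each char. Book HPLC now for about 50 samples spanning chars and concentrations, plus 15 standards and blanks. That costs $780, leaving ten repeats. Freeze aliquots in the dark immediately, because tetracycline degrades. Skip the ELISA, which needs huge dilutions and is too imprecise.

Before Friday, spike each char's leachate at 1, 10 and 40 mg/L. If corrected recoveries are within about 5%, go ahead. If only the low end fails, put those samples on HPLC. If it fails throughout, shrink the design to fit 75 injections.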